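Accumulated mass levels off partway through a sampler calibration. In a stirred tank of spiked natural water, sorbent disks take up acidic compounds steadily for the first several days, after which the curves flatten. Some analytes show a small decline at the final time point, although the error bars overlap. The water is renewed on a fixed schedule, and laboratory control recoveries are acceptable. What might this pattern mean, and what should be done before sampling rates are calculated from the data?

Most likely the disks are approaching equilibrium, which can happen early with bare disks or for ionised acids with a weak affinity for the sorbent. Alternatively, the water concentration may be falling between renewals through uptake or biodegradation, or organic matter and inorganic anions may be competing for sites. With overlapping error bars, the final dip is not evidence of loss.

First analyse the water immediately before and after renewals, both early and late in the run, since acceptable control recoveries say nothing about exposure. If concentrations fall by more than about 20%, renew more often, enlarge the tank or use flow-through dosing. A disk-free tank separates sampler depletion from degradation and wall losses.

Inspect the late disks too. Bare Empore anion-exchange disks can start losing structural integrity after about a week in fast-moving natural water, making them hard to process, though other disks may differ. If yours have deteriorated, exclude those points and either limit bare exposures to one to four days or recalibrate with a polyethersulfone membrane.

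If exposure was steady, compare uptake in natural water and low-salt clean water at the same pH. A higher plateau in clean water suggests competition, which calls for more sorbent or a different one. Similar plateaus favour simple equilibrium, and adding a diffusion-limiting membrane or gel will extend the linear period.

Do not fit one straight line through everything. Divide the initial slope by the measured water concentration, using at least four time points, or fit a first-order uptake model with the measured exposure history. For time-weighted averages, keep field deployments within each compound's half-time to equilibrium, which can be under a week even with a membrane. If early points are sparse, repeat with daily sampling.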